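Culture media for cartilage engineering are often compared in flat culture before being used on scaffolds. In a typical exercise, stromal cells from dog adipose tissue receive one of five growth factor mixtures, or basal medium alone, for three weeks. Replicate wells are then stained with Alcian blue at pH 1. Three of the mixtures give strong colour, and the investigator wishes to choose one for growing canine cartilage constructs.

Compare the media by the stain found outside the cells, and give no credit for stain within them. Induced stromal cells can turn intensely blue while depositing almost no matrix. A whole-well measurement may consequently favour a mixture that merely produces blue cells, even after correction for cell number and basal staining.

With the treatments concealed, view each field under brightfield and phase contrast at 10× and 20×. Note whether dye is absent, restricted to cell bodies, spread between and beyond them, or present in both places. Withhold judgement on compact nodules unless matrix fringes them. For each mixture, calculate the proportion of fields with extracellular dye and subtract the proportion in basal medium. Advance the mixtures with the greatest repeatable excess. If the colour proves overwhelmingly extracellular under every treatment, extracting it is a reasonable way to compare amounts.

This reasoning rests on limited, qualitative observations of horse cells and is unproven for ranking media in dogs. Test it by growing constructs for 28 days in the preferred mixture and a rejected one, then comparing safranin O staining and type II collagen protein.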